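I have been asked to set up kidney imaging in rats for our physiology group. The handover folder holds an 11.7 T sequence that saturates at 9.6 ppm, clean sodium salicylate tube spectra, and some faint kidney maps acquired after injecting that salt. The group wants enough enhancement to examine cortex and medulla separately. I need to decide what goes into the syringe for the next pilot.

My instinct is to give more salicylate, since that is what we detect. But that assumes nothing delivers salicylate better than salicylate itself. Aspirin has no signal until deacetylated, yet in mice this takes only minutes, and its DL-lysine salt can yield around three times the renal contrast mole for mole. Weaker albumin binding might explain that, though it is unproven.

So I will pilot both compounds intravenously at matched molar doses, dissolving the aspirin DL-lysine just before use. The mouse dose, about 240 mg/kg of aspirin, is high, and I will agree a rat dose with our veterinarian.

I need a B0 map, an unsaturated M0 and baselines, followed by 60–70 minutes of alternating ±9.6 ppm images (6 µT, 3 seconds, 10-second repetition time). Mouse curves crest at 30–40 minutes, so stopping early could produce a false tie. I will plot the change from baseline in 1 − Mz/M0, with Mz measured at +9.6 ppm.

Support is slim even in mice, and rat esterases differ. Our own curves will pick the agent.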